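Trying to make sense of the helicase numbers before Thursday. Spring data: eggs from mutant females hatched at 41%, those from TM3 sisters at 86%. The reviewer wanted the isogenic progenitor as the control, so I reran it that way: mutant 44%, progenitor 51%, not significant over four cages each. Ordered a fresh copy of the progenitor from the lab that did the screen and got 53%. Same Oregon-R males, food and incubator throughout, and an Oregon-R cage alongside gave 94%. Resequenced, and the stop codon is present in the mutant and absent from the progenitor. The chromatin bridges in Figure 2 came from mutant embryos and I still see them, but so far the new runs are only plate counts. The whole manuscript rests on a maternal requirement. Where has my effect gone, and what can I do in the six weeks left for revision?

Your effect may still be there, because similar hatch rates can hide different failures. Both copies of the progenitor hatch poorly, suggesting a recessive background defect. TM3 would complement that and exaggerate your effect, while the progenitor can mask it. Plate counts can't settle this, so find out when the embryos fail.

1. This week, make short collections from mutant, progenitor and TM3 sister mothers, mated to Oregon-R. Fix about 50 and 90 minutes after laying, at least 150 eggs per cross. DAPI stain and score cycle and bridges blind. Bridges confined to the mutant would preserve Figure 2, whereas equal rates would implicate the background.
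2. Compare cycles by ordinal regression, allowing for collection time. If progenitor embryos stall at one stage (check cycle 1), refit without that stage in every genotype, reporting both fits and the fractions removed. A maternal effect is supported if the controls now agree and the mutant lags both. This can't isolate a mutation acting at that same stage.
3. Order two deficiencies uncovering the gene today, and cross each to mutant and progenitor. Compare mutant/Df with progenitor/Df daughters, mated to Oregon-R, using about eight cages each. This should complement the background defect and give results in about four weeks. Add an independent allele if one exists.
4. Start germline RNAi in parallel as a fallback, with two hairpins and a qPCR check. Attempt rescue only if the transgene is already in flies, as making one will take too long.

If only mutant/Df mothers give poor hatching, your claim stands. If they hatch well but show excess bridges or delay, reframe around mitotic fidelity or timing. If all are normal, the claim has to go.

On Thursday, show your coauthors both comparisons, and ask the editor for an extension now.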